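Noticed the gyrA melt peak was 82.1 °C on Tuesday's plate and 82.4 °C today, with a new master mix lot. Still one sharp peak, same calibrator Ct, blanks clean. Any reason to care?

No, a 0.3 °C shift is within ordinary variation between runs, and small differences in salt or dye between master mix lots can easily account for it. With one sharp peak, the same calibrator Ct and clean blanks, the assay is behaving normally. Note the lot change and carry on. It would only deserve another look if a shoulder or second peak appeared, or if samples melted a degree or so away from the calibrator on the same plate, in which case a 2% agarose gel would check the product.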